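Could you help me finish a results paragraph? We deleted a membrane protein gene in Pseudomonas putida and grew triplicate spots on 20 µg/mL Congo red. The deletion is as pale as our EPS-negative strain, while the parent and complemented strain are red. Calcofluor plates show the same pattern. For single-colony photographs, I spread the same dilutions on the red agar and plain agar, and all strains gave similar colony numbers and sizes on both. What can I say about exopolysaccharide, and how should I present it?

The usual approach is to read weak staining as reduced EPS, and its flaw is that Congo red can inhibit envelope mutants, which then look pale because there is less growth to stain. Complementation would rescue that as well. That explanation requires the mutant to grow or survive worse on the dye, however, and yours forms as many colonies, of the same size, with it as without it. You saw this at dilutions where crowding could not hide losses. The ordinary reading holds, and I would write it up now.

First, assemble the spot photographs with the parent, deletion, complemented strain and negative control side by side. Use images from the same incubation time, with the same lighting and processing, and say that the spots were grown in triplicate.

Second, put the calcofluor images beneath them in the same order and at a common exposure. Agreement between two stains strengthens the assignment to polysaccharide, while the negative control shows readers what background looks like.

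Third, give the medium, dye concentrations, temperature and incubation time in the methods. Add a sentence stating that colony number and size were similar with and without Congo red. Your existing plates supply that information.

Fourth, state the conclusion directly: "The deletion reduced EPS as judged by Congo red and calcofluor staining, and complementation restored the parental phenotype." You have no dye sensitivity to explain, so an antibiotic permeability panel is unnecessary for this claim.

Finally, keep the description qualitative. Looking like the negative control does not prove that the mutant makes no EPS at all, and plate color cannot supply a percentage decrease. Nor does it show whether the protein acts in synthesis, export or regulation, so leave that question for the discussion.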